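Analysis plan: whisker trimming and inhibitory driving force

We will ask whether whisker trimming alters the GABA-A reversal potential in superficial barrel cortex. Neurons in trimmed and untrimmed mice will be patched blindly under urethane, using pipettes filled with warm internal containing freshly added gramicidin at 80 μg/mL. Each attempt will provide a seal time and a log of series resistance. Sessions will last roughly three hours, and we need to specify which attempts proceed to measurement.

Cells will qualify when series resistance stabilizes below 100 MΩ. Any attempt still above that threshold 10 minutes after sealing will end, regardless of slow downward drift. Under these conditions, such patches reportedly never become usable, so a conventional 30–60 minute allowance would take 20–50 minutes from the search for another neuron.

Because this cutoff has not been formally tested, we will plot early time courses in both groups, including failures. Frequent failures will prompt remixing. If successes crowd the deadline, we will follow several slow patches and extend it only if they deliver usable data.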